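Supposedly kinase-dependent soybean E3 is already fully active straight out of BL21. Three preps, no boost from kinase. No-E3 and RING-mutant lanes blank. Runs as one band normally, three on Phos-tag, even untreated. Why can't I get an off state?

Your E3 may already be phosphorylated when it leaves BL21, which has its own Ser/Thr kinases. How often that happens is unknown, but three Phos-tag bands from one ordinary band make it my first bet. I'd work through these in order:

1. Host phosphorylation has switched it on. Treat with lambda phosphatase and 1 mM MnCl2 for 30 minutes at 30°C, alongside a mock, and look for collapse to the fastest band, extending to two hours if needed. Do this on beads and wash the enzyme away, since EDTA and heat can wreck the RING. Then assay with and without kinase, beside equal amounts of untreated E3. Loss of activity followed by rescue supports dependence, and phosphatase coexpression should then give you off-state preps.

2. The assay is saturated. Even a small active fraction can give a full endpoint ladder, so try threefold E3 dilutions at 2, 5, 15 and 30 minutes.

3. The construct bypasses regulation. GST can activate RINGs by dimerizing them, and truncations can remove autoinhibition. Use full-length protein with the tag cleaved.

If the bands resist phosphatase, check intact mass for 80 Da steps, map any sites and test alanine mutants. If verified unphosphorylated E3 stays equally active at limiting concentrations, and your kinase demonstrably phosphorylates it, the kinase may instead control substrate binding, stability or localization. Test ubiquitination of the real substrate next.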